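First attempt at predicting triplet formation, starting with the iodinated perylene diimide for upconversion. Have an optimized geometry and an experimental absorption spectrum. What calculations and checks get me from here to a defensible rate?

I'd calculate a golden-rule intersystem crossing rate from TD-DFT, including vibronic coupling. That suits a fairly rigid dye, and ORCA's ESD module can do it.

1. Confirm your minimum with frequencies, trimming long alkyl chains to methyl. Check twisted conformers if the iodines are in bay positions.
2. Calculate about ten singlets and ten triplets with PBE0, CAM-B3LYP and BHLYP, using a triple-zeta basis, continuum solvent and Tamm-Dancoff for stable triplets. For core iodines, add roots until the iodine lone-pair (n,π*) and C–I σ* states appear, since they can lend strong spin-orbit coupling to the low ππ* states.
3. Optimize S1 and every triplet below it or within about 0.3 eV above, with frequencies. Higher triplets may dominate because T1 lies far below S1.
4. Compare the calculated 0–0 energy and vibronic shape with your spectrum. That only tests the singlet, so check triplet gaps with SCS-ADC(2) or STEOM-DLPNO-CCSD. Reject functionals that put the iodine states far too low, as those with little exact exchange tend to. These states' importance is less certain in twisted cores, so inspect the transition orbitals for mixing.
5. Compute spin-orbit couplings with ZORA or X2C and a matching all-electron basis. An iodine core potential without its spin-orbit operator badly underestimates them.
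6. Calculate rates at 298 K with Herzberg-Teller terms, summing over triplets and sublevels. Shift the gaps by 0.1 to 0.2 eV each way and report the range.

Agreement within tenfold is respectable. Run the uniodinated dye as a control, and if possible compare with measured triplet yield divided by fluorescence lifetime. If soft modes make the rates erratic, fall back on Marcus-Levich-Jortner. For upconversion, also check that T1 lies at or above your annihilator's.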